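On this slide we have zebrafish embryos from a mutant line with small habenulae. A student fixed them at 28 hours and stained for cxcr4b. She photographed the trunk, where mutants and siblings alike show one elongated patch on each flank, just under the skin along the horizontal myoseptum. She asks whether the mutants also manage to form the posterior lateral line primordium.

Now, when should paired cxcr4b patches at this age worry you? They mislead in the epithalamus, where pineal projection neurons pass for habenular progenitors that have barely appeared. There you would wait until about 36 hours and confirm with brn3a at 48. But look at where she pointed the microscope. Her patches are on the trunk, far from the pineal, exactly where the migrating primordium should be strongly expressing this gene. So she can read the stain at face value. The primordium has formed in her mutants.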